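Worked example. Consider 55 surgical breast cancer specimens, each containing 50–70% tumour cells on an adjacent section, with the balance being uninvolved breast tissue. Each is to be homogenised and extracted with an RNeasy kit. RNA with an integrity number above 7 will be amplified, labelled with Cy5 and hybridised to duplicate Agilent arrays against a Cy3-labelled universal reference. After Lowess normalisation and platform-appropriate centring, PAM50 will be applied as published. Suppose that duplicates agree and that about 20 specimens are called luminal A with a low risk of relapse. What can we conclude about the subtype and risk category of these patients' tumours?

I start with what the array responds to, which is all the RNA in the homogenate, whichever cells made it. PAM50 assigns the nearest subtype centroid and derives risk from those correlations, with proliferation doing much to separate luminal A from luminal B. Uninvolved breast proliferates little and expresses some luminal genes, so its contribution pulls the profile consistently towards luminal A or normal-like, and towards lower risk.

Is there enough to matter? Fat and fibrous tissue yield little RNA, so 30–50% non-tumour cells may supply less than that share of the signal, although normal ducts and lobules can contribute substantially. As a rough illustration, if a tumour expresses proliferation genes at five times the normal level, 20–40% normal RNA lowers them by about 0.25–0.55 log2 units. Because these genes fall together, the error does not average out. A strongly basal-like tumour would probably keep its subtype, but luminal A and B lie on a continuum, and this shift could readily carry tumours across subtype and risk boundaries. Platform centring cannot remove an admixture that varies between specimens.

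What would I see if one of these tumours were really a modestly proliferative luminal B of intermediate risk? I could see intact RNA, agreeing duplicates and a low-risk luminal A call, exactly as reported. Both arrays measure the same mixture, so their agreement cannot expose the error.

I would conclude that about 20 specimens have low-risk luminal A profiles, but not that all 20 tumours do. Many may be correctly classified, but some are likely to be luminal B or higher-risk tumours diluted by normal tissue, and these data cannot say exactly which. Before assigning patient risk, I would repeat the assay on macrodissected or microdissected tumour, starting with specimens of low cellularity or with scores near a boundary.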